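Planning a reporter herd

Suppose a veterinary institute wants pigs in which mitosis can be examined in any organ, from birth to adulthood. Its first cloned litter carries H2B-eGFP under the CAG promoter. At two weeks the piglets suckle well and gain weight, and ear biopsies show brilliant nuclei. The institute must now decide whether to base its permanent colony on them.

Declaring this line healthy would mistake a normal infancy for lifelong tolerance. Such pigs can develop axonal degeneration at three to five months, with hind limb lameness, tremor and ataxia severe enough to require euthanasia. Too much histone fusion is the likely, but unconfirmed, reason. Observe the existing litter closely, and examine brain, spinal cord and muscle from any affected animal.

Found the permanent colony on a more modest allele. With Cas9, place an internal ribosome entry site followed by porcine H2B-eGFP in the 3′ untranslated region of beta-actin (ACTB). Leave actin's coding sequence, stop codon and polyadenylation signal intact, and add no promoter or drug marker. Use primers outside the homology arms to verify both junctions and a remaining normal allele, then clone evenly labeled colonies.

Nuclei will be about half as bright, which suffices for conventional fluorescence microscopy, and the animals can reach healthy, fertile adulthood. Follow gait in two generations well past five months before scaling up. Mate carriers to wild types, since the health of homozygotes is unknown.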